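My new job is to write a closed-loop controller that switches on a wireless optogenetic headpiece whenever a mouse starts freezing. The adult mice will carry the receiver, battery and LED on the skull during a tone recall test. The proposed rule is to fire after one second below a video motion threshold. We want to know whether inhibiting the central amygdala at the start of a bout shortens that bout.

Before I worry about latency, I need to know that a motionless mouse in this headpiece can be recognized as freezing. Adult C57BL/6N males wearing a W2100 transmitter struggle to move and hold still with the device against the floor or wall, head tilted or nose down. Resting and freezing look the same in those positions, and both fall below a motion threshold.

Our headpiece is different and may cause no such trouble. If it does, though, my controller will fire during rest, and the bout durations we use as our outcome will be contaminated too. I doubt that a person with a trigger button could separate the two states, and no reanalysis can take back light already delivered.

The work therefore goes in this order.

1. I'll get three or four implanted mice that have not been conditioned, and set a camera at the side of the test chamber.
2. Each will have one full session wearing the headpiece, light off, and one without it. I'll counterbalance which comes first.
3. I'll compare time immobile and time propping the head, and look at how easily they walk.
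4. If the headpiece brings propping or more immobility, I'll try a smaller battery or a counterbalanced support. Those are only reasonable bets, so the modified rig gets the same paired filming.
5. If the mice carry their heads normally and move about as much as they do without it, I'll use the ordinary threshold.

Should the postures persist, we would report no freezing from equipped mice. A separate cohort without headpieces could show how much freezing the protocol produces, but it cannot supply a trigger for another animal, so this experiment would need redesigning.

I'm booking the chamber for the filming now, and holding back conditioning until a version of the headpiece passes.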